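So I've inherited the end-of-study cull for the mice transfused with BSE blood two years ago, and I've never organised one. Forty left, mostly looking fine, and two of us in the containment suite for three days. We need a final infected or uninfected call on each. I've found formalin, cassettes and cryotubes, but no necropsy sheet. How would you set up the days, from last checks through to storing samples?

I'd cull 10, 15 and 15, with one person dissecting and one recording. Allow time for every spinal cord, since healthy-looking transfused mice can have abnormal PrP detectable only by cord immunohistochemistry.

1. Beforehand, agree positivity criteria and prion decontamination procedures. Prelabel everything and make a sheet covering ID, weight, clinical score, limb and tail weakness, times, lesions and samples.
2. Score, weigh and cull each mouse by your approved method, controls first.
3. Using fresh instruments per mouse, take spleen, then brain, halved sagittally. Freeze half of each and fix half in ten volumes of formalin. Fix cervical, thoracic and lumbar cord with roots, freezing short intervening pieces.
4. Store frozen samples at minus 80°C, keeping a spare aliquot, and reconcile labels daily. Fixed tissue remains infectious.

Blot brain and spleen, and read immunohistochemistry and H&E on all fixed tissues blind against aged controls. A positive blot or specific deposits anywhere means infected. Unexplained neurological signs or vacuolation alone mean suspected, even with negative PMCA, and may need bioassay. Report "no infection detected" only when all are absent, or indeterminate if cord histology is missing.

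Rehearse on a spare uninfected mouse, and label cassettes in pencil.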